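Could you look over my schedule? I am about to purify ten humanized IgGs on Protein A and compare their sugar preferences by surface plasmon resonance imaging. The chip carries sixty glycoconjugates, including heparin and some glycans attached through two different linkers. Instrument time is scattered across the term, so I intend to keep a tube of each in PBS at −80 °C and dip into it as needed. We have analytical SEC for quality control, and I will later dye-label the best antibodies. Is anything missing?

Put the antibodies in 0.2 M trehalose before their first freeze, and use the chip to judge their condition. Freezing in PBS alone can produce new binding to a handful of ligands with barely any change in analytical SEC. Your sensor would record that as faithfully as real recognition.

1. Collect the Protein A eluate straight into neutralizing buffer, because acid causes similar trouble within minutes. Polish by preparative SEC if you can.
2. Determine concentrations now. Leave a little of each antibody unfrozen and run it at your first session.
3. Combine 400 µL of antibody with 100 µL of 1 M trehalose, and record the concentration as 80% of the original. BSA at 1% also protects, but would interfere with your labeling, absorbance readings and SEC. If you suspect a glucose-binding antibody, compare both additives, since trehalose competition remains untested.
4. Divide into single-injection aliquots, freeze fast and store at −80 °C. Thaw in water and never refreeze. Match the trehalose in sample and running buffer, because sugar shifts the refractive index.
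5. Prepare and store an IgG against a known protein in exactly the same way, and inject it at every session.
6. Map the vulnerable spots. Inject that control fresh, after several freeze–thaw cycles in plain PBS, and after five minutes at pH 2.5 followed by neutralization. Mark whatever gains signal, paying attention to heparin.
7. Question responses that the control shares, that follow charge, or that occur with only one of your linkers. Give more credit to binding across related sugars, and verify it by another technique.
8. Park any antibody that binds only marked spots. It might be genuine, so repurify or re-express it if it matters.

This advice rests on limited microarray work with rapid freezing cycles. Your early unfrozen profiles will let you check whether it holds on this instrument over a whole term.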